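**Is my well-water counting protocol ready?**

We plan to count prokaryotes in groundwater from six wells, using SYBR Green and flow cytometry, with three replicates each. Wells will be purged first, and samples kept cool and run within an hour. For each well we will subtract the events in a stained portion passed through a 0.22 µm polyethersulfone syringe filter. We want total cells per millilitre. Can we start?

**Best answer**

Storage is the usual concern with such counts, but an hour in the cold should change little.

What catches my eye is that you separate the sample and declare one side to be background. Separations sort by physical behaviour, so some of the target can end up on the side being written off. People who spin small vesicle preparations to remove free fluorescent cargo can lose almost all their vesicle signal too, probably because the vesicles aren't recovered well.

Your written-off side is the filtrate. Any cells in it get subtracted as noise, lowering your totals, and wells with more passing cells would look falsely sparse.

In coastal seawater, fresh 0.22 µm filtrate commonly carries about a tenth of the prokaryotes. It is 9-15% through polyethersulfone and varies with other membranes. Those cells are small, mostly dim, and different in taxonomic makeup from the retained ones. I suspect passage in groundwater too, but you can't borrow the percentage.

Change the blank before starting. Use stained, cell-free water for reagent background, and unstained sample to check for fluorescent particles. Then treat each well's filtrate as a sample: look for a dim stained population above those controls, and divide its count by the unfiltered count to estimate passage. Leave those cells in your reported totals.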